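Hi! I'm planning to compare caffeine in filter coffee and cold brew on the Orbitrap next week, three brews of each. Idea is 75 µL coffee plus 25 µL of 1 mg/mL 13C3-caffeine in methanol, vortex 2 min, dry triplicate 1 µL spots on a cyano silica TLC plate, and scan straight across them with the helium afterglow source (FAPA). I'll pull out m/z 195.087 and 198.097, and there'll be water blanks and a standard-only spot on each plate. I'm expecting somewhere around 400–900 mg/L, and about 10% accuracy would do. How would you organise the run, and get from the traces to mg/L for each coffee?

I'll follow the caffeine from the tube onwards. Once it is mixed with the label, losses to precipitate, uneven drying, incomplete desorption and ion suppression affect both forms almost equally, so their ratio survives. Each spot holds 250 ng of standard and roughly 300–675 ng of native caffeine, which is a good match.

Without chromatography, I do wonder what else reaches those channels. Ammoniated hexose, at 198.097, would overlap the standard. However, it would need to supply about a tenth of that signal to matter, and roasted coffee has little free hexose, which also desorbs much less readily than caffeine. An unspiked spot of each coffee type checks this. Native caffeine's own M+3 contribution is negligible.

I'd go ahead, expecting about 10% accuracy to be achievable. I'd prepare calibrants at 200, 400, 600, 900 and 1,200 mg/L with the same 75:25 mixing, keep the methanolic stock capped, interleave the brews, and bracket them with blanks and a calibrant. I'd extract both ions at about ±5 ppm, subtract background and integrate over identical whole-spot windows. Coffee concentration is then 333 mg/L times the 195/198 area ratio, divided by the calibrated response factor, so I'd expect ratios around 1.2–2.7. Finally, I'd average the spots within each brew and compare the three brew means per method.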